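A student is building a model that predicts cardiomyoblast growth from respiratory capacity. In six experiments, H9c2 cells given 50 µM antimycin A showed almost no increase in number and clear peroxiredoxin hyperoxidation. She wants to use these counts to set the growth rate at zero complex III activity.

Would the usual first step, averaging her repeats, give the right parameter?

It might not. Repeats sharing one antimycin lot share its peculiarities. Other lots can leave H9c2 cells proliferating at this saturating dose, despite similar hyperoxidation.

What should she do first?

She should titrate about three lots from at least two suppliers alongside vehicle, verify sustained respiratory blockade, and calculate log2(final count/initial count) separately for each.

When can she set growth to zero?

She can when every lot that blocks respiration also stops division, ideally with confirmation by myxothiazol.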